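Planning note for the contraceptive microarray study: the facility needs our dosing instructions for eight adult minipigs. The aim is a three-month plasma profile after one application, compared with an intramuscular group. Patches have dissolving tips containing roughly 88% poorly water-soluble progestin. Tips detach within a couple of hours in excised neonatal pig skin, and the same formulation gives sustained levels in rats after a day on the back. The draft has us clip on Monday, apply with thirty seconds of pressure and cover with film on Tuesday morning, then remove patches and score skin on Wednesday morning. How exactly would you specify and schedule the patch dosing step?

The dose here is whatever stays in the skin on Wednesday, so I first want to know whether the tips will have let go by then. At 88% poorly soluble drug, they contain little material that draws in water, and separation depends on moisture reaching the junction with the backing. Excised neonatal skin is thin and usually tested wet, and rat skin is thin too. Adult minipig skin has a thicker barrier and barely sweats, so shallowly seated tips could stay attached and leave with the patch.

That makes the film more than a fastening, because it also sets how much water accumulates underneath. A breathable dressing could leave the junction dry, whereas an impermeable one should help it dissolve. Twenty-four hours may well suffice, but your existing results don't establish that, and an incomplete dose would look like poor bioavailability for three months.

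Clipping worries me less, since a day lets mild irritation settle. Softening before insertion is also unlikely if the skin is dry and the film goes on afterwards.

I would write: "On Monday, clip a flat site behind the shoulder, wash with water and dry. On Tuesday morning, press each patch onto taut skin for thirty seconds at a fixed, recorded force. Cover with moisture-impermeable film, seal the edges and secure with a wrap. At the confirmed wear time, peel off slowly. Score the skin immediately, then one and 24 hours later."

I consider incomplete detachment a real possibility, though far from certain, so confirm that wear time before dosing all eight. Apply drug-loaded patches under the same film to one adult outside the study, remove them at 24 and 48 hours, and inspect the tips and assay drug left on the patch, film and skin surface. Keep Wednesday if delivery is adequate and has plateaued, but book Thursday until you know.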